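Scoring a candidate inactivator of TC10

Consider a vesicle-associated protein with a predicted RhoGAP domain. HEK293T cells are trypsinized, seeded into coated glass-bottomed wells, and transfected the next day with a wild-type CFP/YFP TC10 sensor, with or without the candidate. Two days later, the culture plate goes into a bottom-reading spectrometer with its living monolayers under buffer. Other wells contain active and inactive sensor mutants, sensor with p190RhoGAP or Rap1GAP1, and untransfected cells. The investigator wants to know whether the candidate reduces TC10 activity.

A hasty answer based on YFP brightness alone would confuse lower activity with fewer cells or weaker sensor expression. The standard emission ratio largely removes those differences, and it is the right analysis here.

A more serious error arises when cells are trypsinized just before measurement. That treatment can take overexpressed TC10 sensor from almost full activity to baseline, which hides GAPs, although it provides a useful starting point for GEF screens. The effect is established only for this sensor in HEK293T cells, and other systems need their own comparison of attached and detached cells. In the present example, trypsin was used only for seeding, and the cells are read where they have grown for three days. The preparation needs no change.

1. Excite near 433 nm and record emission between 450 and 600 nm at several positions in every well.
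2. Subtract the spectrum of the untransfected cells.
3. Obtain R by dividing the acceptor signal near 527 nm by the donor signal near 475 nm, and average the positions within each well.
4. Place the sensor-only wells on the mutant scale using (R − R_inactive)/(R_active − R_inactive). A value close to one is expected and leaves ample room for a decrease.
5. Make the routine control checks. The ratio should fall with p190RhoGAP and remain high with Rap1GAP1.
6. Compare candidate and sensor-only wells over at least three independent transfections, treating each transfection as one replicate.
7. Where possible, repeat with the isolated catalytic domain, which may behave differently from the whole protein.

With the controls in order, the result can be taken at face value. An unchanged ratio means that the construct has no detectable effect under these conditions. A reproducible decrease means that the overexpressed candidate reduces TC10 activity in cells, though proof of direct action requires a biochemical assay.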